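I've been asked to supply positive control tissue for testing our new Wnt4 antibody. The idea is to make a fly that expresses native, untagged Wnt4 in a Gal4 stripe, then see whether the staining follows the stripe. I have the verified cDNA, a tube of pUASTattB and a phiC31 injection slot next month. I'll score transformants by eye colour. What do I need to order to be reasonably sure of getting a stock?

Transformants come only from injected animals that live to breed. In pUASTattB, untagged Wnt4, like Wg, Wnt2, Wnt6 and Wnt10, can kill them without Gal4, probably because the hsp70 promoter leaks. Extra embryos, weaker DNA and cooler rearing might not save me. So I'll order an attB UAS backbone with gypsy insulators flanking the cassette now. Evidence for that fix is limited, and some labs do get functional Wg lines from pUASTattB. I'll check by injecting a harmless control alongside. If only my Wnt4 larvae or pupae die, I'll redesign.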